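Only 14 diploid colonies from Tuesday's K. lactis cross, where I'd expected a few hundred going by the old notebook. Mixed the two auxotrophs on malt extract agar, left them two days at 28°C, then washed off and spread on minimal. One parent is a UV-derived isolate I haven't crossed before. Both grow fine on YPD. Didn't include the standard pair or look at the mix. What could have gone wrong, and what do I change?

My best bet is that the UV isolate mates poorly, since mutagenesis leaves extra mutations. Next is technique or timing, as K. lactis needs starvation and close contact. It could also be the wrong mating type, making your 14 colonies revertants.

Repeat alongside the standard pair, and cross the isolate to both mating types with complementing markers. Mix fresh cells thickly on fresh malt agar, check for zygotes, and plate on days one, two and three. Plate each parent alone too.

If the standard pair also fails, fix the conditions, trying 25°C. If only the isolate does, scale up or backcross it. Similar counts from a parent alone indicate reversion. If zygotes are plentiful but colonies scarce, the cells may be fusing and then failing at nuclear fusion or outgrowth.

Meanwhile, restreak the 14 on minimal and test for sporulation. If you only need the strain, one true diploid is enough.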